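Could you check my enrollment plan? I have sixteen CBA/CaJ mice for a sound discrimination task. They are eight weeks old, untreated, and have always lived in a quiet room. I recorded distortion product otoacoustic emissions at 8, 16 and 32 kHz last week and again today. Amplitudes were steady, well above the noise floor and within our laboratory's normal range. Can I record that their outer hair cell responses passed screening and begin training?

Emissions arise when outer hair cells respond actively to a pair of tones. In old mice, they can stay strong even after half or more of the cells at the matching cochlear place have gone, so claims about survival need cell counts. Your mice, however, are eight weeks old, from a strain that hears well, with no damaging exposure. Age-related loss has had no time to accumulate, and the usual reading applies. Record that emissions were normal at the frequencies and levels tested, save the recordings as baselines, and start training all sixteen.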